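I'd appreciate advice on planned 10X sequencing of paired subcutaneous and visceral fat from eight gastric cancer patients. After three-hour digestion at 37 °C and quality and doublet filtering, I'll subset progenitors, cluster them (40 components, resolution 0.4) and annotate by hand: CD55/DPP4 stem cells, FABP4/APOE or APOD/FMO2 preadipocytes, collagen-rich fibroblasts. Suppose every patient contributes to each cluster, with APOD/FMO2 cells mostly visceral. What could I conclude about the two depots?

Let's follow one progenitor. It loses its blood supply, waits for transport, then spends three warm hours being cut from its matrix. Within minutes it induces FOS and JUN, followed by heat-shock and inflammatory genes, and it can still pass our quality filters.

Could that manufacture our clusters? It would have to rewrite identity markers, and do so differently between depots. DPP4, CD55, APOD and FMO2 are not typical immediate stress genes, and both samples undergo the same digestion. We should check that stress genes don't dominate any cluster's markers, but broad identity probably survives, even though activation state does not.

Next, does our cell get out? Release may differ between depots, shifting the proportions. However, creating a strong visceral skew would require selectively losing most APOD/FMO2 cells from subcutaneous fat, which is unlikely after such thorough digestion.

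So we can conclude that these patients share a set of progenitor populations, with the APOD/FMO2 population enriched in visceral fat, provided its fraction of progenitors is higher within the patient pairs. That is probably a real depot difference, although the percentages describe recovered cells. The labels remain marker-based, so they don't establish differentiation potential, and without cancer-free donors we can't attribute the pattern to cancer.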